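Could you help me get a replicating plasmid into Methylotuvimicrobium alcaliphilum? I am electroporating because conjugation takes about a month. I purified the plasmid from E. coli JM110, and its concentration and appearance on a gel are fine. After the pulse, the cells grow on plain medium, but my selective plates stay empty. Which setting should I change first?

Change the DNA source before any setting. JM110 lacks Dam and Dcm methylation, and plasmid from hosts missing Dcm can fail completely in this species. The recipient may cut unprotected sites, which no voltage would fix, although that mechanism is unproven.

Remake the plasmid in a Dam⁺ Dcm⁺ host such as TOP10. Pulse it alongside a known replicating vector from that host and a no-DNA control. Evidence is limited, so include your old preparation for comparison. If an IncP vector still establishes poorly, consider a recipient cured of its native plasmid.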